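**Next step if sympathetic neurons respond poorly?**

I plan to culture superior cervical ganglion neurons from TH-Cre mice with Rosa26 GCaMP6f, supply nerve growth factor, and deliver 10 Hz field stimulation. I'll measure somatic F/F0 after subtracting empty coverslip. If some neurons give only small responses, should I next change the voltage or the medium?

**Best answer**

Your blank contains none of the specimen, so anything in it that shares the detection wavelength gets counted as target. Bacterial spores nearly devoid of dipicolinic acid can pass an ultraviolet assay for it because other material absorbs there.

Here, cellular autofluorescence could swell F0 in weakly labelled neurons, shrinking their ratios and making healthy cells look unexcitable.

Check expression before changing either. In chromaffin cells, TH-Cre labels unevenly despite Rosa26, and very dim cells give about sevenfold smaller F/F0 with normal kinetics, probably for that reason. Your neurons may differ, so plot amplitude against baseline brightness at fixed settings, and image reporter-negative neurons alongside. If the small responders are faint but normally timed, stain for GFP, analyse them separately, and evaluate another driver across several animals.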